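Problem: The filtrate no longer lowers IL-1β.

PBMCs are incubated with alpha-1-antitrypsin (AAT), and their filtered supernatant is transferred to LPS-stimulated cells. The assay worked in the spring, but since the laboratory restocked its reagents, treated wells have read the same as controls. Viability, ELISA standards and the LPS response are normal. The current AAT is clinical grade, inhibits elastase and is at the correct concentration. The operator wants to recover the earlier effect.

Likely cause: The replacement AAT may have little free thiol at Cys232. Suppression follows this thiol, which is abundant in products purified with a reducing step, such as Zemaira. Thiol-poor products such as Prolastin should give almost none. Matching the dose, exchanging the buffer or adding replicates will not free a disulfide-capped cysteine.

Diagnosis: Compare the old and new product names and manufacturing methods. After buffer exchange, test the current lot and a known active lot with a fluorimetric thiol assay. Subtract the blank and divide by protein molarity (about 77 µM for 4 mg/ml). Also measure thiols in their 3 kDa cell filtrates straight after filtration. Judge the readings against the active lot, because no threshold has been established.

Remedy: If the new stock is thiol-poor, obtain thiol-rich AAT and run both on the same donors' cells, including cell-free AAT filtrates to detect carryover. Base future effect sizes on that pilot. Do not select a replacement from ATP-triggered assays, where the ranking is reversed.

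Caution: The link rests on few donors and does not prove that Cys232 is the cause, so confirm recovery before resuming work.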